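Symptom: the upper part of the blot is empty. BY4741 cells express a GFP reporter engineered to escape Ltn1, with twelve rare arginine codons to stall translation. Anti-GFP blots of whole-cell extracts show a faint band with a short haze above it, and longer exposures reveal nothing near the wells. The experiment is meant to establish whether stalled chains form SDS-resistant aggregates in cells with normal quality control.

Rebuild the reporter on a lysine-free Protein A ZZ domain with a ribozyme-generated stall before concluding that these cells make no aggregates. The haze is consistent with Rqc2 adding alanine-threonine (CAT) tails, but tailing does not guarantee visible aggregation. GFP stripped of lysines accumulates poorly, and the arginine-codon design gives no detectable aggregates in plain extracts.

1. Convert all lysines in HA-tagged ZZ to arginine, using codons that yeast prefers so that you add no stalls. Check the tag and junctions too.
2. Append a self-cleaving hammerhead ribozyme and in-frame GFP, with no stop in between. The cleaved message has no poly(A) tail to encode new lysines.
3. Prepare a lysine-containing counterpart, plus a version of each with a stop before the ribozyme.
4. Run the two stop controls on an anti-HA blot first. This is the key test of the carrier, and the bands should be similar. A much fainter lysine-free band means the carrier is suspect.
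5. Spin lysates for five minutes at roughly 1,000 g, since 16,000 g pellets the aggregates. Boil in SDS and leave the stacking gel on for transfer.
6. Expect little sharp monomer from the lysine-free stalling construct. Record the tailed smear just above that position separately from the much slower aggregate smear. Its lysine-containing counterpart should be largely degraded. A crisp full-length fusion reflects uncleaved mRNA and is not an aggregate.
7. Verify that both smears disappear when RQC2 is deleted, and establish aggregates in untreated cells before trying to reduce them.

If only tails appear, try proteasome inhibition together with immunoprecipitation, bearing in mind that this disturbs proteostasis. Inhibition alone is no substitute for removing lysines.

The evidence is qualitative. Misfolding of lysine-free GFP is unproven, and the separate roles of carrier and stall are unknown, so pilot any departure from this combination.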